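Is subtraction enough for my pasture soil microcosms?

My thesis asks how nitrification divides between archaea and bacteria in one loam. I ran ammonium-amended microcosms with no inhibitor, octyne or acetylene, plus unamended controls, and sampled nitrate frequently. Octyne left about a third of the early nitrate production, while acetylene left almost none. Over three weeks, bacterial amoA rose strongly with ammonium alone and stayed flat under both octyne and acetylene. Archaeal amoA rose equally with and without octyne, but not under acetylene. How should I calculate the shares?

Best answer:

Ordinary subtraction is reasonable for this soil.

It goes wrong when ammonia-oxidizing bacteria continue working under octyne, as they can in sediments, because their nitrate then gets counted as archaeal. The warning sign is bacterial amoA increasing in octyne bottles while nitrate builds up. Your bacteria grew readily without inhibitor, yet octyne held them as flat as acetylene did. You therefore already have evidence that the inhibitor worked, in keeping with its generally good record in soils.

You can do the calculation in five steps.

1. Fit a nitrate slope for each microcosm over the same early, approximately linear interval, and express it per gram of dry soil per day. Using the early interval keeps later bacterial growth in the controls from shifting the comparison. Nitrate is a better basis than ammonium loss because soil releases ammonium during incubation.

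2. Subtract the mean acetylene slope from the mean slope with ammonium alone. This gives the total rate attributable to ammonia oxidizers.

3. Subtract the mean acetylene slope from the mean octyne slope. This gives the archaeal rate. The matching archaeal growth with and without octyne supports applying that rate to the uninhibited soil.

4. Subtract the archaeal rate from the total to obtain the bacterial rate, and divide each by the total. From your description, the shares will be about one-third archaeal and two-thirds bacterial.

5. Carry the variation among replicate microcosms through to confidence intervals. Present the unamended rate alongside them, so readers can see how much the added ammonium stimulated nitrification.

In the thesis, give the octyne dose and cite your bacterial amoA counts as support for the partition. State that the shares apply to this loam with added ammonium, and that standard primers do not cover comammox. You have no need to fit a model of partial inhibition before writing this up.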